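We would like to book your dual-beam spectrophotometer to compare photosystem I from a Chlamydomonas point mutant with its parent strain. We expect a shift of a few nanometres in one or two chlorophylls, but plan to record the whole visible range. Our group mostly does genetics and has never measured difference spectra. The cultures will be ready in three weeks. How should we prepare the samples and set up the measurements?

Purify both strains side by side, ideally three independent cultures each, because preparation differences can swamp your shift. Practise on the parent now.

- Grow and harvest identically, solubilize thylakoids at 0.5 mg chlorophyll/mL in about 1% dodecyl maltoside, and collect the same sucrose gradient band.
- Exchange into identical buffer with 0.03% detergent, keep cold and dark, and spin before measuring. Bring 1 mL at about 10 µg chlorophyll/mL, plus spare buffer.
- Match red peaks near absorbance 0.8. Scan 350 to 800 nm against buffer, using 1 nm bandwidth and 0.5 nm steps, averaging five scans.
- Add 1 mM ascorbate to keep P700 reduced.

Normalize to red band area and subtract. Expect paired positive and negative lobes below about 1% of the peak, with parent minus parent as your control. Differences at 350 to 520 nm may just be unequal carryover of loose carotenoid, so check that they survive another gentle gradient of both samples before attributing them to the mutation.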